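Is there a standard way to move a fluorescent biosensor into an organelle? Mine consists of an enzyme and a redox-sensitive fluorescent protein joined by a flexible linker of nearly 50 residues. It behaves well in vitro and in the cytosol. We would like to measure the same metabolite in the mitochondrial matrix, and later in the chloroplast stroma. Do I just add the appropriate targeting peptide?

Add a standard peptide, but shorten the linker too. A long linker that is harmless in the cytosol can prevent accumulation in either organelle. For NTRC–roGFP2, 45 Gly/Ser/Ala residues can block targeting, while 30 permits it without loss of response. That is thin evidence for other sensors, so build your original, a version near 30 and perhaps one more length, all with the same peptide. Check each against an organelle marker and test its analyte response, since overshortening may hinder domain contact. Try this before stronger peptides or different linker compositions.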